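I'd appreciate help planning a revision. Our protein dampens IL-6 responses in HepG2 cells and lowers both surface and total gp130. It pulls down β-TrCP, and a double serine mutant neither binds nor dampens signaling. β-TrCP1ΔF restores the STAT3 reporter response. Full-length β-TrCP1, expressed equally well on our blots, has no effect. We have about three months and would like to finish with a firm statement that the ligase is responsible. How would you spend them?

Your ΔF construct retains the domain that binds the very serines you mutated. The two experiments therefore obstruct a single site, and would agree even if a different partner did the work. Matching band intensities do not guarantee matching occupancy, because the fragment might linger where full-length receptor releases, although that explanation is untested.

Start making knockouts now, as they will carry the most weight, and run the knockdowns while the clones grow.

1. Silence β-TrCP1 and β-TrCP2 individually and jointly with independent siRNAs. Quantify depletion, by protein if possible.
2. Confirm that a known β-TrCP-dependent event fails in those cells. Ideally it would use your protein's motif, but TNF-induced IκBα degradation is an option. If it continues, depletion may be inadequate.
3. For every condition, calculate R = readout with your protein / readout without it. Depletion alone can shift a membrane protein's surface level as much as twofold.
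4. Compare R with one and with the control-siRNA value. Near one means abolished, near control means intact, and between them means reduced. Confirm any loss by rescue with siRNA-resistant receptor.
5. Score reporter activity, surface gp130 and total gp130 separately. Degradation can stop while some surface removal continues.
6. Test wild-type protein beside the serine mutant in parental, double-knockout and add-back cells, using the same ratios. The mutant reveals how much activity never needed the motif.

You can make your firm statement, for HepG2, if knockout brings wild type down to mutant activity and add-back reverses this. A gap that survives knockout instead supports a motif function outside the ligase.

Should activity survive siRNA, report "persists after knockdown," with any reduction, even if IκBα degradation was blocked. This caution comes from HIV-1 Vpu, for which knockdown and knockout can give different answers. Laboratories' findings conflict for unknown reasons, so check rather than assume that your protein behaves similarly.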